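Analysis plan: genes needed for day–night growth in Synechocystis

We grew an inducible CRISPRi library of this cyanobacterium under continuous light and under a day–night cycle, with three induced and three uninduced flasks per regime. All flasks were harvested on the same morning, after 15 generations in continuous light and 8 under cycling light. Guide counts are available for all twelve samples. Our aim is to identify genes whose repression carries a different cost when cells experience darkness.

The analysis must first account for the unequal generation numbers. Dividing log2 fold changes (LFCs) by generations assumes steady depletion, which count floors, escapers and shifting library composition can disrupt. A guide that levels off at −5 in both regimes would score −0.33 per generation in continuous light and −0.63 under cycling light, suggesting a night-time role that does not exist. Replicates would share the error.

1. We will plot each guide's 15-generation LFC against its 8-generation LFC and fit a smooth curve. A straight line of slope 15/8 will justify linear scaling. Otherwise, we will apply the correction below.
2. Counts will be converted to counts per million. Each guide's baseline, b, will be its uninduced mean within that regime, and poorly covered guides will be dropped.
3. Strain doublings in each induced flask will be estimated as n = m + log2((x + 0.5)/b), where x is induced abundance and m is 15 or 8.
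4. All six induced samples will enter one matrix, N, with guides as rows. Running limma's normalizeBetweenArrays(N, method="cyclicloess") will give aligned doublings, n*.
5. Induced counts will be rebuilt as b × 2^(n* − m), rescaled to their original read totals and rounded. Uninduced counts will stay unchanged.
6. We will replot the LFCs before fitting ~ condition * exposure in DESeq2. If the slope is near 15/8, exposure will be generations of induction, with zero for uninduced flasks. If it is near one, exposure will be an induction indicator, to avoid correcting twice.
7. Interactions will be tested with lfcThreshold=1 and adjusted P below 0.05, noting that the threshold's units follow the exposure coding.

Interactions should center on zero at every depletion level, with few ribosomal hits. Guides at the count floor in both regimes will be reported as uninterpretable. The correction has not been benchmarked and could erase a real global effect of darkness, so we will measure growth rates of individual mutants for key hits.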